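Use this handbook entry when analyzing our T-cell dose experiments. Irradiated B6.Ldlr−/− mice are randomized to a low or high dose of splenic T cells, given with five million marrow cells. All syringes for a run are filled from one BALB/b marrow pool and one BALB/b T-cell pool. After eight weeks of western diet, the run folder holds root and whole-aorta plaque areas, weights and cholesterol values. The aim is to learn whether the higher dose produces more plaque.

These plaque measurements arise largely from graft-derived macrophages accumulating in the artery. When groups have different donor strains, inherited susceptibility can mask a T-cell effect. Our groups share one pool, so the ordinary comparison holds.

1. Calculate one blinded value per mouse at each site, because mice were the units randomized.
2. Report the high-dose mean minus the low-dose mean with a Welch confidence interval, because only dose was varied.
3. Check the direction in a second run, because other laboratories report mixed effects of alloreactivity on plaque.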